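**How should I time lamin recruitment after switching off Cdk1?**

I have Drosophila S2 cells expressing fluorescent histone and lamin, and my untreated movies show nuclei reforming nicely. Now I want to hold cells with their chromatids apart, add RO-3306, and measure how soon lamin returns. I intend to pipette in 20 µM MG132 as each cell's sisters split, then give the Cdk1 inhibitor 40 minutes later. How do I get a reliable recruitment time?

**Best answer**

The detail that matters is that these are S2 cells, in which MG132 needs roughly 30–60 minutes to act. Dosing at separation suits human U2OS or RPE1 cells, but yours would exit normally, so you would be timing lamin recruitment that RO-3306 never caused.

Mark plenty of metaphase cells in drug-free medium, without favouring those about to divide. Image them once, add MG132 to 20 µM, note the time and leave it in. Revisit every position about every five minutes for at least an hour. Keep cells whose sisters split about 30–60 minutes after dosing. Expect earlier ones to exit and the stragglers to stick in metaphase. That window has only thin support, so check it in your first dish.

Once a chosen cell has stayed separated and condensed for 40 minutes without forming nuclei, speed up imaging and add RO-3306 to 10 µM. Exit should begin almost immediately. Measure lamin arrival from that addition, and compare it with your untreated movies, since this exit starts from an artificial, anaphase-like state.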